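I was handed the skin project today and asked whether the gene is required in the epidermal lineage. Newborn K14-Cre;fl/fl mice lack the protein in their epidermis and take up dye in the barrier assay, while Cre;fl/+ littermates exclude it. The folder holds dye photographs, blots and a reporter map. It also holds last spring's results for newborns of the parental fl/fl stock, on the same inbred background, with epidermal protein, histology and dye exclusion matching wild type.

Could the floxed allele cause this leak unaided? I would worry if homozygotes had been checked only by qPCR or in another organ, since loxP insertions can nearly silence a gene without Cre. But the parental stock has normal protein and barrier function in the same tissue, stage and background, so that is settled. I will score the photographs blind, compare Cre;fl/fl with Cre;fl/+ within litters, and use the reporter map to define the deleted cells. If the difference holds, I will report that the barrier requires the gene in that lineage.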